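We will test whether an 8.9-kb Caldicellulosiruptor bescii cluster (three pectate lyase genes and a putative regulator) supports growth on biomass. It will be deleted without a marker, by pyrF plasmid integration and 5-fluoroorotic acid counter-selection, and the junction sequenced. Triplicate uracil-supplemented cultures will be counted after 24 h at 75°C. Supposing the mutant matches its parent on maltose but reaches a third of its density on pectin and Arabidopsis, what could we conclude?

Normal growth on maltose would argue against a general fitness defect, and added uracil covers the pyrF background. Could altered expression of neighbouring genes explain the rest? The deletion leaves no marker or foreign promoter to drive them, and sequencing will confirm that the junction is as designed. A neighbour would have to be both substantially disturbed and needed specifically on pectin-containing substrates, which is far less likely than the loss of three pectate lyases impairing pectin use. We would therefore conclude that the cluster, taken as a unit, supports growth on pectin and Arabidopsis biomass, with its loss cutting 24 h density by about two thirds, and is dispensable on maltose.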